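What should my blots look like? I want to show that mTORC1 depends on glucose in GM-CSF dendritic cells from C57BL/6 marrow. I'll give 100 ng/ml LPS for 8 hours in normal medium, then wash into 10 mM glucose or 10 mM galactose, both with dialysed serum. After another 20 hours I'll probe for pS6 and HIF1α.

People will warn that activation needs glycolysis, but your first 8 hours cover that. The larger issue is that you restrict one pathway while watching an output that another can support. Whatever the second contributes is subtracted from the apparent importance of the first. Cells deprived of the chaperone COSMC, for instance, can retain a little of a sugar structure thought to require it, probably because a relative fills in.

Your backup is respiration, and it is far more effective. In galactose these cells stop producing nitric oxide, their mitochondria make more ATP, and the energy sensor AMPK doesn't restrain mTORC1. Expect similar pS6 in both lanes, falsely suggesting that glucose is irrelevant. HIF1α will vanish anyway, because it also needs glucose through a separate, unresolved route.

A galactose swap doesn't reproduce glucose shortage, so add wells switched to 2 mM glucose and below, with nothing in its place. Include pACC to report AMPK, and 20 nM rapamycin to show the floor for pS6. In viable low-glucose cells, expect pACC up and pS6 well down.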